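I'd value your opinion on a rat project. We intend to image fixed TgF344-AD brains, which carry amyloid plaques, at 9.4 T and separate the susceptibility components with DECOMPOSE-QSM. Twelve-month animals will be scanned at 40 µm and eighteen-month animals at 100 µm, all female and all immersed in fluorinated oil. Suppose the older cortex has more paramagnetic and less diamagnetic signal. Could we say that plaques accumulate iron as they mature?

Age and voxel size change together in your design, and the tissue contains deposits comparable in size to the voxels. A grid too coarse for a source both dilutes it and misses the detail of its field. An algorithm separating positive from negative contributions may then apportion them differently in identical material.

In fixed amyloid-bearing mouse cortex, the direction is known. Moving from 30 to 90 µm pushes the paramagnetic mean up and the diamagnetic magnitude down, where simple cancellation would reduce both. Unresolved plaques are probably the reason. That is the very pattern you would attribute to maturation. Rat plaques may differ in size and composition, so this is only a suspicion for your animals, but the result alone couldn't support your claim.

Scan both ages at 40 µm if you can. Otherwise, save the younger animals' complex data and crop their k-space to 60, 80 and 100 µm, holding the field of view constant. Run each version from phase unwrapping through to decomposition, with kernels of the same physical size. Averaging finished maps would miss the reconstruction bias. Curves of both components against voxel size should show whether young cortex starts to look old through coarsening alone. Then compare the ages at 100 µm, and check any remaining difference with ferritin and amyloid staining before attributing it to plaque iron.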